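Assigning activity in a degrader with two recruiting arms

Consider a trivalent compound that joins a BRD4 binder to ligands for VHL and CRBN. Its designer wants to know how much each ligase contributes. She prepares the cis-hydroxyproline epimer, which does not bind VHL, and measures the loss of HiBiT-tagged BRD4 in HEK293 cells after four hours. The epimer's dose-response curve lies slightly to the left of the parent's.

These curves leave the question open. Stereoisomers can differ in permeability and retention, and an epimer that reaches a higher concentration inside the cell can make up through CRBN what it has lost through VHL. Even a large VHL contribution can vanish from view.

The reliable design changes the cell while holding the compound constant. Titrate the parent in matched wild-type, VHL-knockout and CRBN-knockout lines, following BRD4 over time. A fall in potency or maximal rate on deleting VHL measures the benefit of that arm. If both are preserved, the arm offers no detectable benefit in those cells. Independent clones help to exclude shifts caused by cloning itself.

Next, examine the epimer's exposure using CRBN, which both isomers still bind. Measure tracer displacement in living and lysed cells at times bracketing the degradation readout, and compute R = IC50(live)/IC50(lysed). When the lysed values match, a lower R implies greater intracellular availability. Support for this effect is limited and comes from engagement assays, so its size and direction must be established for each series.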